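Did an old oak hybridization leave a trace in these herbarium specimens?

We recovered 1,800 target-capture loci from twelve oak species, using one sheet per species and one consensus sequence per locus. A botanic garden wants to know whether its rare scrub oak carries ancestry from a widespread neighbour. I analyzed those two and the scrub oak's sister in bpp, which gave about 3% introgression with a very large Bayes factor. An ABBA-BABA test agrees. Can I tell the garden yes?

Not yet. With one sequence per species, decisive support for a few percent can disappear when you add species or change which other gene flow is modelled. Triplets and summary tests can agree and still be contradicted by a larger analysis. You need to vary both the species and the model.

1. Launch all twelve oaks first, on a fixed tree. Split the loci into random halves to reduce the cost per run and provide replication. Allow days per run, and time a pilot.
2. Look for major exchanges elsewhere, including between ancestors and between sisters, which triplet summary tests cannot detect. Fit candidates in both directions with `thetamodel = linked-msci`, which holds population size constant across each event. If an event's time presses against a divergence time, try the adjoining branch, then both placements together.
3. While those run, test your event in triplets with different third species, and in sets of about five containing the lineages involved in the major exchanges.
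4. Run the five-species and twelve-species sets both with and without those exchanges.
5. Give the introgression probability φ a uniform prior. For each direction, calculate B ≈ ε/Posterior(φ<ε), where the denominator is the fraction of samples below ε. Use ε=0.01, then check 0.001. B>100 supports the event, and B≤0.01 rejects it.
6. Tabulate φ, its interval and B for every species set, model and half.

Tell the garden yes only if support persists, including with all twelve species. If verdicts conflict, the answer is unresolved. Evidence for this sensitivity is limited, and it does not establish that the largest analysis is right.

Chimeric consensus sequences and poorly estimated population sizes are suspected causes, so inspect the θ intervals of both focal oaks. Phased sequences and more individuals, particularly of the scrub oak, are a sensible next step, though an untested remedy.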